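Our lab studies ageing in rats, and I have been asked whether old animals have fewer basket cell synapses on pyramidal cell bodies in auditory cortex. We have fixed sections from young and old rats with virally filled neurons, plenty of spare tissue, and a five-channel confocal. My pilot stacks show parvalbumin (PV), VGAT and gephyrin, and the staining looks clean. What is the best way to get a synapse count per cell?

**Best answer:** Most people would count PV boutons that face gephyrin, but that measures scaffold detectability along with synapse number. In mouse neocortex, around a fifth to a third of genuine somatic inhibitory synapses can lack detectable gephyrin, and they tend to have smaller boutons. If ageing lowers gephyrin content, your old rats could appear to have lost synapses that are still there. Dropping the postsynaptic marker altogether is no solution, because some touching boutons belong to neighbouring cells.

Let the receptor decide what counts:

1. Stain both age groups together for PV, VGAT, the GABA-A receptor α1 subunit and gephyrin, keeping the fill in its own channel. Code the slides.
2. Reconstruct each soma and mark all touching PV/VGAT boutons without looking at gephyrin.
3. Try a range of bouton size cutoffs and see whether the age comparison changes. Strict ones mostly discard gephyrin-negative terminals.
4. Accept a contact when α1 lies between the bouton and the filled soma. This confocal rule needs validation, so shift the α1 channel sideways and choose a distance limit at which true alignment clearly exceeds chance.
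5. Only then view gephyrin, inspect every plane of each contact, and record whether it is detected. Strong puncta on nearby dendrites at the same depth argue against poor antibody penetration.
6. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction separately for each cell and rat.

If confirmed synapses hold steady while the fraction falls, you have evidence of a scaffold change rather than synapse loss. It would not show that those synapses are silent.

The mouse evidence is thin and not every lab agrees, so do not borrow its percentages as a correction for rat auditory cortex. Calibrate at both ages by examining some gephyrin-negative contacts with array tomography or serial electron microscopy, especially before presenting counts as absolute.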